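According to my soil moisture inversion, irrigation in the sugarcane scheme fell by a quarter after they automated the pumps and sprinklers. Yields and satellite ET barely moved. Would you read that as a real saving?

Not yet. My first suspicion is that the inversion is responding to a change in schedule. Automation usually brings smaller, more frequent applications, which leave little jump between satellite overpasses. Near-continuous watering can also leave the surface drier on average than the same volume in concentrated pulses, which an inversion assuming one schedule throughout reads as less water. Retrieved irrigation can then fall with no change in pumping, especially under cane, where a closed canopy already hides much of the soil signal.

A real reduction is still plausible. If the scheme was overwatering, better scheduling would cut drainage and runoff while leaving yield and ET intact, so those two observations fit either explanation. The third candidate is wetter weather after automation, which you can check by comparing effective rainfall between the periods.

The quickest test is flow meter records or, failing those, pump electricity bills. Energy use should fall roughly in proportion to volume, provided head and efficiency stayed similar. If the upgrade included variable speed drives or lower pressures, you will need separate figures for kWh per cubic meter before and after. Sprinkler run hours multiplied by nozzle discharge also work.

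Then test the inversion itself, since the effect on average moisture may not hold for every soil or model. Simulate soil moisture under the old and new schedules with identical seasonal totals, sample it at your overpass times, add realistic noise and invert both. If the frequent schedule comes back about a quarter lower, the method alone could explain your result. In that case, redo both periods with their actual watering days and hours, as the earlier total may have been inflated. Where no records survive, ask operators for typical schedules and look for reduced drain flows or falling shallow water tables relative to unconverted blocks.

Even if the drop holds up, report it as reduced application. Unchanged ET means consumption is about the same, so the scheme saves pumping costs, but the basin gains little if the former excess was returning to a river or usable aquifer.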